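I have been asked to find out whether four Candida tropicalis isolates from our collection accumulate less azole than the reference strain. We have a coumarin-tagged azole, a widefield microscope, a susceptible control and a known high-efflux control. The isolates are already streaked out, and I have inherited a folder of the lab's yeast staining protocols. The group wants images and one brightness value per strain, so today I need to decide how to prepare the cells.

My default would be the rhodamine 6G routine of starving in PBS, loading and adding glucose, but that could make everything look resistant. Even susceptible C. albicans can stay dark with a coumarin azole in buffer, glucose or not. Visible accumulation probably needs growth.

That explanation is inferred, and my species is different. I will therefore first try both controls in PBS, PBS with 2% glucose, and rich YPAD medium, expecting YPAD to separate them.

If it does, I will dilute overnight cultures 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe directly for another two hours. PBS comes in only for washing and mounting.

I must also remember that I am dosing an antifungal. Prolonged exposure can increase its own entry, probably through membrane damage, so I want the lowest clear dose and a time point before any sharp rise.

For each image I will subtract mean background from mean cell intensity, then average independent experiments. A dark isolate counts only if that day's susceptible control is labeled.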